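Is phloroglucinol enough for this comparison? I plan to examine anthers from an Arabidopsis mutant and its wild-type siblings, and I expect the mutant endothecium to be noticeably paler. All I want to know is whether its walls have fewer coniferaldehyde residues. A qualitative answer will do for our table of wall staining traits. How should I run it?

Yes, it suits that question. Trouble arises when people take a pale anther to mean that lignin is absent and the anther cannot open. The cand1-3 mutant, for example, hardly stains but has roughly normal lignin autofluorescence and normal opening. You are asking only about coniferaldehyde residues, which are what the reagent mainly detects, whatever the total lignin or the state of the stomium. Use the standard procedure.

1. Grow both genotypes together and collect anthers at the same stage, such as stage 13, from at least three plants each. Matching matters most here, because young anthers that have yet to lignify will be pale in any genotype.
2. Remove pigments with ethanol, treating all samples for the same time, so that background colour does not obscure a faint reaction.
3. Dissolve 0.3 g of phloroglucinol in 10 mL of absolute ethanol. Just before use, mix two volumes of this with one volume of concentrated hydrochloric acid. Work in a fume hood with gloves and eye protection.
4. Place mutant and wild-type anthers on the same slide, cover them with the same reagent and add a coverslip. The wild type then also confirms that the mixture is working.
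5. Allow a few minutes for the red colour to develop, and photograph at a fixed interval after adding the reagent. Work promptly because the colour fades, and keep the acid off the objectives.
6. Use bright field with constant illumination, exposure and white balance. Focus on the endothecium and compare equivalent regions, since overlapping tissue looks darker.
7. Score coded images without knowing the genotype, and count each plant as one replicate.

Report consistently paler mutant walls as reduced phloroglucinol staining, indicating fewer coniferaldehyde residues, and enter that in your table.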